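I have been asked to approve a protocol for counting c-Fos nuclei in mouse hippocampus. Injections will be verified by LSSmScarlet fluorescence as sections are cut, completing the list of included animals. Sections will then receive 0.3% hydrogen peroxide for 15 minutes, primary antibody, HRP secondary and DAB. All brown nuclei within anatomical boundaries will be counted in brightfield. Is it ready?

A fluorescent label will meet a chemical intended for another stain, and such treatments can destroy signals. Even this weak peroxide block can abolish LSSmScarlet fluorescence, making labelled cells uncountable. To mislead me, however, the loss must precede some measurement that needs the glow.

Here the reporter's only job ends when the animals are selected. My boundaries come from anatomy and my counts from DAB, so neither changes if every red cell goes dark.

The protocol is ready. I will verify injections at cutting, apply the 0.3% block for 15 minutes as written, develop with DAB and count.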